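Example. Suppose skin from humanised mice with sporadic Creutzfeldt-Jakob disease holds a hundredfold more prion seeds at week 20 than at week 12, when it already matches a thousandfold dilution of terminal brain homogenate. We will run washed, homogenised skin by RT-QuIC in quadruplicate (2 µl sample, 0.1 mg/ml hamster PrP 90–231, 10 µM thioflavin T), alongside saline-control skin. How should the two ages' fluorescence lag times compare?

Thioflavin T reports amyloid made from the recombinant substrate, so I read the lag as the time the seeds need to grow into a detectable mass. More seeds need fewer rounds of growth and fragmentation, and the lag falls roughly with the logarithm of their number.

Could human seeds convert hamster protein too poorly for the early skin to register? I doubt it. Hamster PrP 90–231 is readily seeded by sporadic CJD prions, and a thousandfold dilution of terminal brain is typically several orders of magnitude above the detection limit. Any mismatch penalty also applies at both ages.

I also wonder about approaching the minimum lag, since both samples are rich in seeds. That could compress the gap, though I wouldn't expect it to reverse the order. Inhibition by concentrated brain homogenate doesn't carry over, because the amount of washed skin stays the same. Without seeds, I would see flat traces or occasional late spontaneous rises, as in the saline controls.

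I expect both ages to be clearly positive, with week 20 showing the shorter lag, by roughly a few hours and nowhere near a hundredfold. Plateau heights may be similar. If the lags sit close together, diluting both samples should separate them.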